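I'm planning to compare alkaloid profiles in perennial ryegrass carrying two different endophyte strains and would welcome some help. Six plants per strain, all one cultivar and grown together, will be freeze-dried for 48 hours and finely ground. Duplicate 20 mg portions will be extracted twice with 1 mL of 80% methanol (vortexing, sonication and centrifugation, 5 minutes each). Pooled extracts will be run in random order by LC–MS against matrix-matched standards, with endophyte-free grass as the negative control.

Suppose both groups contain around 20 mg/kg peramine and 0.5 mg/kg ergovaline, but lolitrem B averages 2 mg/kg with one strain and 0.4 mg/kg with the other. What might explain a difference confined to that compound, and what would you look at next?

Before reaching for biology, I want to know what separates these samples from their standards. Matrix matching deals with ionization, but standards added to extract never have to escape the plant powder. Two brief extractions could leave alkaloid behind, especially lipophilic lolitrem B. Would that loss cancel between strains? Both groups are the same cultivar, grown together, finely ground and extracted with a large excess of solvent. To create this gap, recovery would have to be something like 80% in one group and 16% in the other. I see no credible cause for that, and at roughly 20 ng/mL or less, solubility is not limiting. A shared loss could lower both figures, but would preserve the ratio.

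What else differs between the groups? One strain might colonise less heavily, or its plants might contribute less sheath and old leaf, where lolitrem B accumulates. Peramine is mobile, so its similarity is only partial reassurance. But ergovaline is also concentrated in basal tissue, and it matches too. A difference in fungal mass or tissue composition large enough to shift lolitrem B fivefold would be unlikely to spare both.

The three compounds come from separate pathways. Peramine depends on perA, ergovaline on the ergot alkaloid genes, and lolitrem B on the ltm indole-diterpene cluster, so one can readily change alone. Since the low strain still makes some, I'd expect reduced expression or a less efficient enzyme rather than loss of an essential gene.

I would read this as a real strain difference in lolitrem biosynthesis. Next I'd examine the LC–MS profiles for paspaline, terpendoles, lolitriol and other lolitrems. Accumulating intermediates or side products would suggest a bottleneck or diversion, while a uniformly low pathway would suggest reduced expression or a weak early step. I'd then sequence the implicated ltm genes and measure their transcripts in matched pseudostem tissue, normalised to a fungal reference gene.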